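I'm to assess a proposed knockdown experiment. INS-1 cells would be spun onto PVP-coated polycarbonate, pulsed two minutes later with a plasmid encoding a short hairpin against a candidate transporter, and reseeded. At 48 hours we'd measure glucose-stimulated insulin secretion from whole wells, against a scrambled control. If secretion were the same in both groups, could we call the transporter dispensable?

The whole argument rests on a transfer across a contact made by force, moments earlier. Such contacts can look complete and still leak, because adhesion hasn't caught up. And if a treatment never arrives, treated and control samples agree regardless of what it would have done.

Here the cells would be lying over the pores, but probably not sealed to them. Most would get no hairpin, and their normal secretion would swamp any change in the rest. We'd be biased towards no effect, and might drop a transporter that matters.

I couldn't accept that conclusion, then. Centrifuging INS-1 cells doesn't overcome a poor surface when pulses follow within minutes. PVP-coated and bare polycarbonate both give very little delivery, and the sparse evidence on fibronectin is no more encouraging. Alumina gives a large improvement, probably by helping cells attach early.

I'll ask for membranes carrying about 12 nm of alumina, from atomic layer deposition at 90 °C. We should verify entry of labelled plasmid right after pulsing, at our two-minute delay, then confirm knockdown and count cells at 48 hours before interpreting secretion.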